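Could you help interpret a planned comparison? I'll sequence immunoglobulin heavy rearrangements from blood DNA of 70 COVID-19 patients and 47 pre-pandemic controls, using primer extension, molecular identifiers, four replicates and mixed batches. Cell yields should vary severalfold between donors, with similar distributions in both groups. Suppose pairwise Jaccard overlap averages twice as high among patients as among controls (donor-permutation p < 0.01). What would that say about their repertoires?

Jaccard overlap measures shared rearrangements as a fraction of all those found in either donor. Without any convergence, easily generated sequences would still be shared, but patients and controls sampled equally deeply would show similar overlap.

Larger samples reveal more chance sharing, so cell yield could imitate a biological effect. To explain a doubling, however, patients would need systematically larger sampled repertoires, roughly twofold under sparse sampling. Similar yield distributions make that unlikely. Variation within each group mainly adds scatter, which donor permutation accommodates. Subsampling to equal numbers of unique rearrangements would confirm this.

Cross-contamination also produces shared sequences, but mixed batches should spread it across both groups, while molecular identifiers and replicates help expose stray molecules. It is unlikely to double patient overlap selectively.

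The result would indicate that patients' heavy-chain repertoires are more alike than those of controls, most plausibly through convergent B-cell responses to infection. The shared fraction may still be very small, and overlap alone does not establish SARS-CoV-2 specificity. Finding the same CDR3 amino-acid sequences encoded by different nucleotide sequences in different patients would support convergence, and binding tests could identify their targets.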